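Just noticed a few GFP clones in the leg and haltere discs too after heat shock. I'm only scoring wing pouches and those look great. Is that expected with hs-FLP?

Yes, that's expected. The heat shock promoter drives FLP throughout the larva, so clones can form in leg, haltere and eye discs as well as other tissues. They don't interfere with scoring wing pouches, so carry on with the same conditions.

Just keep haltere discs out of your wing counts, which is easy because they're much smaller. If you haven't already, dissect a few larvae from the same cross without heat shock. Their pouches should have few or no clones, confirming that yours date from the shock.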